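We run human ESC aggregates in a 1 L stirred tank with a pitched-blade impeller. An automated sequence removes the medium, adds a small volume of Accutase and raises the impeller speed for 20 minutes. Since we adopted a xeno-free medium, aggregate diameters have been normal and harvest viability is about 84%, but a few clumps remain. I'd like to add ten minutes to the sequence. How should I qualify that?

Hold off on the extra time until you know what fraction of the culture you collect. Clumps can persist while other cells lyse, so longer stirring may deepen a loss. Even if half the cells are gone, viability and pre-harvest diameters can look normal.

On an expendable run, draw 3 mL from the well-mixed tank before the sequence starts. Pellet it, add 1 mL Accutase and hold at 37°C for 20 minutes. Flick at five-minute intervals, triturate at the end and count in triplicate. Divide by three to obtain the tank's density, then calculate:

Recovery (%) = 100 × (harvest cells/mL × harvest volume) / (tank cells/mL × remaining culture volume).

Take your passing range from replicate runs in the previous medium. Also watch for stringy material or unusually clear liquid.

If the unstirred tube yields far more per millilitre of culture, enzyme time alone cannot explain it. Medium-dependent shear sensitivity is the leading hypothesis. Compare a lower impeller speed, gentle external dissociation and several Pluronic concentrations during culture. None is an established fix, so keep production in the previous medium until one sustains recovery, expansion and morphology through three tank-to-tank passages.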